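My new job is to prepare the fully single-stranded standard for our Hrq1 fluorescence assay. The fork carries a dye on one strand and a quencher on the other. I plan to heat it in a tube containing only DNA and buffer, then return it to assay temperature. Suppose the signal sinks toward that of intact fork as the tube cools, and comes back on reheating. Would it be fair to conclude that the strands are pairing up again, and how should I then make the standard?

The signal arises when dye and quencher are apart, so it falls when the complementary strands find each other. Heating separates them, and cooling lets them pair again.

I would be slower to blame reannealing if I were looking at a low plateau in an Hrq1 reaction. On short forks with rebinding allowed, that enzyme gives about double the product if it sits with ATP before getting DNA, compared with the reverse, so I would try both orders first. But this tube holds no protein. There is no enzyme preincubation to rearrange, and a signal that returns with heat is just what melting a re-formed duplex would give.

Reannealing is the right reading, then, and the ordinary fix applies. Before heating, I can add a large excess of an unlabeled oligonucleotide that pairs with the duplex region of the quencher strand. It will capture that strand during cooling and leave the dye strand free. I'll make the standard with this competitor and read it once it has settled at assay temperature.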